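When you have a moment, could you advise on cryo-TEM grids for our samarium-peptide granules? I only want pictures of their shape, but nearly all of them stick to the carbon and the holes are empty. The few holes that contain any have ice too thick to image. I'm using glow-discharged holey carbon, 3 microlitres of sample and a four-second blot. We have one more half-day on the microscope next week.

I'd switch to holey or lacey grids with a continuous 2 to 3 nm carbon film. Your granules like carbon, so they should settle across the holes, and samarium should give ample contrast against it.

Glow discharge gently, for about 10 to 15 seconds, as the film is fragile. Apply 3 microlitres and wait 30 to 60 seconds at near 100% humidity. Try blots of four, six and eight seconds, in duplicate. Adsorbed granules should stay put as the ice thins. Include a threefold dilution in their own supernatant, since the film concentrates them.

If you can't get those grids in time, apply and blot the sample two or three times on your present ones before the final blot and plunge. That saturates the carbon and leaves more for the holes. Check the size by DLS too, because granules or clumps several hundred nanometres across will hold thick ice however you blot.

Since you only need shape, also dry some on ordinary carbon film, both unstained and with 2% uranyl acetate. Drying can flatten them and the acidic stain can disturb metal binding, but these may be all you need.

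On the day, spend the first hour screening, then collect from the best grid. Take a few images at 30 to 45 degrees of tilt to distinguish spheres from discs.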